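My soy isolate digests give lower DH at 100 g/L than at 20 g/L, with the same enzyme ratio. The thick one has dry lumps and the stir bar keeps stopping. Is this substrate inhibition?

Probably not. Dry lumps and a stalling stir bar point to poor hydration and mixing. The enzyme can't reach protein inside the lumps, although your DH calculation still counts it, and pH control is unreliable in an unstirred paste.

Sift the powder gradually into water at 50 °C under an overhead stirrer, break up lumps with a brief burst from a homogeniser or stick blender, and hydrate for 30 to 60 minutes. Keep the impeller submerged to limit foam, and adjust the pH before adding enzyme. The slurry should thin noticeably within the first several minutes of digestion.

If it's still too thick, or you only have a stir bar, start at 50 g/L with the full enzyme dose and add the remaining powder in portions as it thins. Soy isolate shifts the pH as it goes in, so measure DH by OPA for that run.

Then repeat 20, 50 and 100 g/L, all properly dispersed and at the same enzyme ratio. If the gap closes, it was mixing. A modest remaining gap is common at high solids, often because accumulated peptides inhibit the enzyme, and you can offset it with a longer digestion or by settling at around 80 g/L. I'd only consider substrate inhibition if the initial rate fell with increasing protein in smooth suspensions at a fixed enzyme concentration.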